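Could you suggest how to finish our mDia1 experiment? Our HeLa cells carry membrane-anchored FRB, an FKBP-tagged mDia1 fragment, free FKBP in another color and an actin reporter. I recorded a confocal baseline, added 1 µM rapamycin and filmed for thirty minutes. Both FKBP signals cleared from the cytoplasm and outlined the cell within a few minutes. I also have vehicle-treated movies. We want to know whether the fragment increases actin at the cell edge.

You can analyze the movies you already have. Recruitment becomes a problem when actin retains a protein, as it appears to do with full-length DAAM1. Free FKBP then reaches the membrane while the fusion stays behind, and a brief latrunculin A treatment is needed to release it. Your fragment arrived promptly alongside free FKBP, so rapamycin alone did the job.

Outline each cell in every frame, subtract background and take the outer 1 µm as the membrane region. Calculate its mean intensity divided by that of the cytoplasm, for both the fragment and actin. Align the traces to drug addition, compare them with baseline and vehicle, and check whether actin rises as the fragment arrives or afterward. Look at the two regions individually as well, to make sure the edge really brightens.

Cells recruiting only free FKBP would control for effects of rapamycin and anchor loading. A gain beyond those controls would support the idea that the fragment promotes peripheral assembly. To test whether its own polymerizing activity is required, recruit an assembly-defective version.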